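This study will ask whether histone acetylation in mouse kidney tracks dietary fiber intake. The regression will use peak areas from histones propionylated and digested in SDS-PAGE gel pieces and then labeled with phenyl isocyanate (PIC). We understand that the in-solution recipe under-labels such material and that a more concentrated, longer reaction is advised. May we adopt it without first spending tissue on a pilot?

We will adopt fresh 5% PIC for 90 minutes from the first sample, with no pilot. These conditions are known to label propionylated, gel-extracted histone peptides more extensively, and that is exactly our material. A preliminary test on an expendable digest would be called for with other proteins. Retaining 1% for 60 minutes would leave appreciable signal in unlabeled forms and weaken the peaks entering the regression.

Peptides will be extracted without formic acid and brought to 10 µl in triethylammonium bicarbonate at pH 8.5. In a fume hood, each sample will receive 3 µl of 5% (v/v) PIC in acetonitrile and react at 37 °C for 90 minutes. It will then be acidified with 8 µl of 1% trifluoroacetic acid and desalted.

The analysis will not presume complete conversion. N-terminal PIC (+119.0371 Da) will be specified as variable so that residual unlabeled peptides stay visible. All diet groups will undergo this same preparation, and their labeled peak areas will supply the acetylation estimates for the model.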